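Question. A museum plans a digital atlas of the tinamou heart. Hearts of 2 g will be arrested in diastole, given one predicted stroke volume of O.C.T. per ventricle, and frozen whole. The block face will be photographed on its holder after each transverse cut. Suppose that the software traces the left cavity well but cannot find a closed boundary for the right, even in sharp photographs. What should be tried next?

Model answer. The usual suspect would be sections folding or tearing on their way to a slide, but these pictures show the block itself, so nothing has been transferred.

More telling is that a soft vessel is loaded with liquid and then frozen. Water takes up more room as ice, and tissue becomes less able to stretch as it freezes. Where both happen together, the vessel may open at its thinnest point, however sound it looked when loaded.

Here the liquid is the water-based medium, and the thinnest point is the right ventricular free wall. The software may therefore be reporting a real gap. Closing the contour by hand would put a damaged chamber into the atlas, and injecting more medium to make the cavity clearer would invite further damage.

Although one stroke volume sounds cautious, it can rupture the right wall of a small bird's heart during freezing. Expansion is the probable cause, though this has not been established. The museum should inspect the photographs for splits and escaped medium, and then try half the volume in fresh spare hearts. Predicted stroke volume is 0.175 × M^1.05 mL, with M the heart mass in grams, so each ventricle should receive about 0.18 mL instead of 0.36 mL. Any excess must be withdrawn before freezing. If walls still tear, the fraction should fall further, and if cavities collapse, leakage should be ruled out before more is added. The fraction that leaves both chambers outlined and intact should then serve for the whole atlas.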